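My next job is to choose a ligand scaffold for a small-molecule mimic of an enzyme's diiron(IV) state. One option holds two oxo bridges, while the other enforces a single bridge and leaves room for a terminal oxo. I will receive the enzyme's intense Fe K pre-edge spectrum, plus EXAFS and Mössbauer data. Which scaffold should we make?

Most people would compare with a symmetric closed core, see excess intensity and order the open scaffold. But I can't exclude a closed core that way. An asymmetric one carrying terminal hydroxide computes just as intense as open cores, at least in a high-spin methane monooxygenase model. I'll test that for our protein by calculating all three types under a common calibration, allowing at least 10% on areas. We'll make the scaffold whose core best explains pre-edge, iron separation and Mössbauer data together, and hold the order if they tie.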